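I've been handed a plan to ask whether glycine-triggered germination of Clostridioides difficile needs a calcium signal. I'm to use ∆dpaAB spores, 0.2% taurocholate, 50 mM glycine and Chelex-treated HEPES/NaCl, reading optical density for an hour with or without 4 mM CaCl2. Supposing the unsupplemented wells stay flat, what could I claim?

This control takes away more than I'm asking about. If a second function goes with the first, I'll charge both losses to one. Shuffling a simulated neural network's connections does that: it erases learning, but probably destabilises activity too.

My resin might take the background calcium along with the signal, making the signal seem indispensable. That's untested for Chelex, but micromolar EGTA does inhibit, so germination probably needs a trace as a cofactor.

I couldn't claim much, then. I'll use untreated buffer and label it "no added calcium". Separately, I'll titrate EGTA from zero to 50 µM, sampling closely at 2–10 µM. At the lowest blocking dose I'll try equimolar CaCl2, with and without EGTA, looking for rescue by an amount that doesn't stimulate alone.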